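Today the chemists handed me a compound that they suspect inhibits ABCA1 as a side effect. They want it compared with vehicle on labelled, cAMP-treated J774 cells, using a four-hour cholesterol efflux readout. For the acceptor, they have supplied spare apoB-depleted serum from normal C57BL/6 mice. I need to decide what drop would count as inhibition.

How much is there to inhibit? With mouse serum, probably just one point of a 10-12% total belongs to ABCA1, give or take a point. Even complete blockade could look like noise, and intuition from human serum would have me expecting several times that drop.

I will run compound and vehicle each with and without cAMP, subtract blanks, and compare the cAMP-induced increments. My estimate is thinly supported, so I will measure the vehicle increment first. If I cannot resolve it, I will use lipid-free apoA-I as the acceptor.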